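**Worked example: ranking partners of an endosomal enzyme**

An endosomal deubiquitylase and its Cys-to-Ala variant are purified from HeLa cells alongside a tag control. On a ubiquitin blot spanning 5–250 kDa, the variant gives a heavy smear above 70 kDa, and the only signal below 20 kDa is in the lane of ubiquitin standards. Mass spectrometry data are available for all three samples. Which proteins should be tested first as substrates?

Begin with proteins enriched in the variant. Such a ranking can mislead when free ubiquitin appears to occupy the mutant's active site, leaving substrates to be recovered only by wild type. The warning is strong mutant-specific mono- or di-ubiquitin at 8–17 kDa. Here that region is empty and large conjugates accumulate, as expected of a working trap. Select hits at least twofold above the tag control at a 5% false discovery rate, rank them by bait-normalised log2(mutant/wild type), and test the highest for binding and deubiquitylation.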